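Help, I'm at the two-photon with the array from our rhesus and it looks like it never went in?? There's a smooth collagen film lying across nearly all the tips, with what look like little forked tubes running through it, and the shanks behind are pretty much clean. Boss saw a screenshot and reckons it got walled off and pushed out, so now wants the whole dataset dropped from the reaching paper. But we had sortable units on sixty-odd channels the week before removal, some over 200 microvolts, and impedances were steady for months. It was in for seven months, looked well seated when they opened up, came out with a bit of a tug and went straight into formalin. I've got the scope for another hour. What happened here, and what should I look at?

It almost certainly went in. Sixty-odd channels of sortable units a week before removal put those tips in cortex, so keep the dataset. The film is probably pia with its vessels, which slid down the shanks and tore free with that tug. Extrusion usually leaves thick tissue packed under the base.

Keep it wet and don't peel anything. First tile an SHG and autofluorescence overview facing the tips, capturing every forked tube, then take stacks at 2 micron steps at the centre and corners. Puckered holes and torn edges in a thin sheet support slippage. Thick, closed caps may be local encapsulation, so check whether those channels were silent. Save ten minutes for the base.

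Afterwards, trace the tubes and overlay them, mirrored, on the implant site in a pre-insertion photo, if you have one. Matching branches indicate original pia, though scar may coexist. Check that shifted or rotated overlays fit worse.

Show your boss those images beside the final waveform map, since large spikes in the matched region support displacement at removal. If the brain becomes available, electrode tracks would confirm penetration.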